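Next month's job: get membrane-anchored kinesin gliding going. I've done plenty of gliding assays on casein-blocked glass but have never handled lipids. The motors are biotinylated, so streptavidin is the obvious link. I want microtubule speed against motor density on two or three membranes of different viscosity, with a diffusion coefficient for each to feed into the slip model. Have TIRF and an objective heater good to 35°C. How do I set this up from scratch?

Start with DOPC on glass, then add DOPC with 20 and 40 mol% cholesterol. All are fluid at room temperature, though expect only a severalfold range in diffusion.

1. Mix lipids in chloroform with 0.1 to 1% biotinyl-cap-PE and 0.05% fluorescent lipid. Dry under nitrogen, then under vacuum for two hours.
2. Hydrate to 1 mg/mL in HEPES with 150 mM NaCl and extrude 21 times through 50 nm pores.
3. Incubate 0.2 to 0.5 mg/mL vesicles with 2 mM magnesium on freshly plasma-cleaned glass for 30 minutes. Rinse well and never admit air.
4. Check FRAP. DOPC should recover almost fully, at roughly 2 to 4 µm²/s.
5. Block with 0.1 mg/mL BSA, add 10 µg/mL streptavidin for ten minutes, wash, then titrate motors over roughly 1 to 100 nM.
6. Wash and add microtubules with ATP and oxygen scavenger, omitting detergent. Hold one temperature, say 28°C.

For the slip model, measure diffusion of the motor complex itself by tracking sparsely labelled motors without microtubules, since lipid diffusion will overestimate it. Measure density from calibrated fluorescence, remembering that motors accumulate beneath microtubules.

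Expect speed to rise with density towards your glass control. If streptavidin crowding reduces mobility, lower the biotin. If cholesterol-rich vesicles fuse poorly, deposit them in a humid box at 45°C off the microscope.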